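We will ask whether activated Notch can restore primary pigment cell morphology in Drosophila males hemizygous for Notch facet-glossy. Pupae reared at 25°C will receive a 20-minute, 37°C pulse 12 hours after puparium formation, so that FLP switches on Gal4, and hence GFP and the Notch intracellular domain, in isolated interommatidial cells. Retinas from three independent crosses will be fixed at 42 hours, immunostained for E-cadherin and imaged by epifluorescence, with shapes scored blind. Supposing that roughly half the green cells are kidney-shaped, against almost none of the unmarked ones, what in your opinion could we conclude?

The facet-glossy allele reduces Notch function in the pupal eye, so cells that should enwrap the cone cells as paired, kidney-shaped primary pigment cells largely fail to do so. The experiment supplies ligand-independent Notch activity to scattered cells and compares them with mutant neighbours in the same retina.

One concern is timing, since recombination, Gal4 accumulation and production of the intracellular domain take several hours. A pulse at 12 hours should nevertheless provide activity at around the time primaries are normally recruited, roughly 18 to 22 hours, and their shapes are well established by 42 hours. Late expression, or a position without access to cone cells, could readily explain why only half respond. Neither would create a false rescue.

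Another possibility is that something other than Notch produces the shape. The unmarked cells share the genotype, heat pulse and fixation, yet almost none are kidney-shaped, which excludes those as sufficient causes. Gal4 and GFP are confined to the marked cells, and GFP-only clones would formally test them, but they would have to impose a distinctive wrapping shape on half the cells expressing them. That is very unlikely. E-cadherin also outlines marked and unmarked cells alike, and these apical profiles are large enough to resolve by epifluorescence, so the comparison does not depend on green cells being easier to see.

The supported conclusion is that activated Notch is sufficient to restore primary pigment cell morphology in a substantial fraction of facet-glossy interommatidial cells. Because the effect is essentially confined to isolated expressing cells, it indicates a cell-autonomous action, consistent with the mutant defect arising from insufficient Notch signalling in those cells. Claiming complete primary pigment cell identity would additionally need a marker such as Bar, but the morphological conclusion stands as it is.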